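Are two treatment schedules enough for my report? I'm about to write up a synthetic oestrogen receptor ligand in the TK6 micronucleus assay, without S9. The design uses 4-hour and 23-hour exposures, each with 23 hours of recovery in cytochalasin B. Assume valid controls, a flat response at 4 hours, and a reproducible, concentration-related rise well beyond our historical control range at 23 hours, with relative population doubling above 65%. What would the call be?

It would be positive, and those two schedules are enough.

The time to consider a third is when both standard exposures are negative and you have a particular reason to expect a late response. Oestradiol is the known example in TK6 cells. It shows no increase after 4 or 23 hours, but does at 40 µM and above after 48 hours followed by 23 hours in cytochalasin B. Whether that carries over to other oestrogens remains unsettled.

Your ligand raises micronuclei with the 23-hour exposure, so the assay has already caught it. A clear response in one valid schedule is sufficient, and the flat 4-hour arm doesn't cancel it. Your relative population doubling is also comfortably above the limit of about 50%. No outcome at 48 hours would reverse the call.

Tabulate micronucleus frequency and cytotoxicity at each concentration for both arms, with the vehicle comparisons, trend test and historical range. Then report the ligand as positive in TK6 cells after 23 hours without S9.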